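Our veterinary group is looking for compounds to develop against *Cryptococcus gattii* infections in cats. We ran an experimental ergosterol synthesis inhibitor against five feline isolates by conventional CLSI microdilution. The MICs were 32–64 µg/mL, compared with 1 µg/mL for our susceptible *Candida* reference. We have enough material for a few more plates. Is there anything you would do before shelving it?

Spend those plates on a comparison of atmospheres. In the related *C. neoformans*, tissue-level CO2 changes the membranes and can increase susceptibility to lipid synthesis inhibitors, so conventional incubation in air can undersell them. That rests on a handful of drugs, and you should not assume that it carries over to *C. gattii*. Your own isolates can settle the matter.

Lay out the dilution series twice in MOPS-buffered RPMI at pH 7, with no serum or Tween. Use one suspension per isolate for both plates, at a final 1,000 cells/mL, and fit breathable covers. Keep one plate in air and its twin in 5% CO2, each at 35°C, for three days. Include fluconazole for comparison.

Score complete inhibition against untreated wells from the same incubator. Make sure those wells grew properly and the pH held, because poor growth can mimic potency.

An air MIC that is repeatedly at least four times the CO2 MIC indicates a real effect. Keep the compound if the CO2 values approach your *Candida* result, and shelve it if it stays weak in both. Any clinical reports for the cats still require standard conditions.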